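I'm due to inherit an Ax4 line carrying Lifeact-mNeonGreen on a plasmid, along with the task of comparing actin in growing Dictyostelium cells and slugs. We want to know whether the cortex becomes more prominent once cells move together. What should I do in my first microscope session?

This reporter can dim markedly in slugs, and I could misread that as less actin. Since labs get differing results, I need to see how ours behaves. I'll image growing cells and roughly ten slugs with the settings locked, subtract untransformed-cell background, and judge each slug as a whole, however good its best cells look.

If the signal lasts and marks actin properly, I'll keep the line. Otherwise, I'll compare Lifeact-Achilles with mNeonGreen-Lifeact, an order that preserves more signal, and use whichever gives bright, correct labeling throughout.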